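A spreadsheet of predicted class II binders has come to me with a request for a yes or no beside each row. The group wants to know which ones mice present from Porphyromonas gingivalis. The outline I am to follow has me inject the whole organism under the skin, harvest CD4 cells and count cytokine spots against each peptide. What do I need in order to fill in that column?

The difficult entry is "no". An empty well tells me that I detected no responders, and I can get that for a real epitope: in mice, subcutaneous P. gingivalis priming can miss one that is presented during oral colonization. I have only a solitary observation with no priming control behind that, but I won't delete rows on such a test.

So I need to expand the relevant cells deliberately. I'll inject pools of nine peptides, 100 µg apiece, with 25 µg LPS in incomplete Freund's adjuvant, and give other mice only adjuvant.

That makes "yes" harder, though. Synthetic peptide can settle onto class II without being processed, so a peptide response alone doesn't show that the bacterium yields it. Killed bacteria, offered to the same expanded population, answer that question.

On day 12 I'll therefore plate three-peptide subpools and killed bacteria in separate wells. Where both respond, I'll prime new mice with that subpool and repeat with single peptides and bacteria. I'm rewriting the outline today, with "yes" reserved for rows that pass both.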